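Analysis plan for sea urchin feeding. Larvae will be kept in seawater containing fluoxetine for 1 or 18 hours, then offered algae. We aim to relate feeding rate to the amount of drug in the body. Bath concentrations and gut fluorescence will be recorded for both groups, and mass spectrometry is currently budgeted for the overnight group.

The natural first move is to treat the overnight residue as a plateau. Yet in AB zebrafish larvae aged 6–7 days, 5 mM sodium valproate gives body levels of a few percent of the bath at 1 hour, and about two-thirds less at 18 hours. Laboratories differ on this result, and it doesn't establish how urchins handle fluoxetine. A similar decline here would reverse our exposure ranking. We will therefore measure fluoxetine in washed, age-matched pools at both times and analyze feeding against those measured values.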